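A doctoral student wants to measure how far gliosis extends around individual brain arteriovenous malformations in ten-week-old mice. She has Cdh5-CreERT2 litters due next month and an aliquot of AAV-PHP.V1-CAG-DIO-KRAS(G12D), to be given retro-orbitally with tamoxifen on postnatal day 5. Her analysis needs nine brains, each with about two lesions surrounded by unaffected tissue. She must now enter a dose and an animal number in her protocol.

Suppose a brain has M susceptible endothelial cells, and a dose of D genome copies (GC) gives each a small probability, kD, of founding a lesion. Rare, independent events give approximately Poisson counts with mean λ = MkD. Because M is large, a dose that reaches very few cells can still seed dozens of lesions. Trimming a dose designed for widespread transduction therefore overshoots.

For this system, with 100 µg subcutaneous tamoxifen at injection, 1/(Mk) is roughly 1.6×10⁷ GC. Hence:

D ≈ λ × 1.6×10⁷ GC.

Two lesions call for about **3×10⁷ GC per pup**, which permits survival into adulthood. A seemingly modest 1×10⁹ GC implies around 60 and shortens life.

The chance of at least one lesion is 1 − exp(−λ), or 85% at λ = 1.9. Assuming 80% survival, she needs 9/(0.8 × 0.85), rounded up to 14 Cre-positive pups, plus spares.

Proportionality is only thinly supported, and the constant depends on lot, age, capsid, promoter and background. She should check whole-brain counts, spacing and ten-week survival at 1×10⁷, 3×10⁷ and 1×10⁸ GC before committing.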